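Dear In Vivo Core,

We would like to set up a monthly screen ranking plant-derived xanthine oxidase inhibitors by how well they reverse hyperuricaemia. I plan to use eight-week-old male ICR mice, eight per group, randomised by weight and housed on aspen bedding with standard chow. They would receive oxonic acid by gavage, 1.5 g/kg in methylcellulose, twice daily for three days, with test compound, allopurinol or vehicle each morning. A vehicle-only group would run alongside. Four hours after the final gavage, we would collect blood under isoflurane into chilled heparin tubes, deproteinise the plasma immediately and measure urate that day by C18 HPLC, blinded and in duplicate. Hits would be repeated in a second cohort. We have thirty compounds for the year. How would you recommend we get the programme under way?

Suppose we reach the end of the year with allopurinol working every month, yet the compound rankings mean little. Where could that have started?

Urate can change in mouse blood after collection, but chilling, immediate deproteinisation and same-day measurement address that. Isoflurane is shared across groups, as are chow and bedding. Plant compounds can interfere with peroxide-based urate assays, but HPLC avoids that chemistry.

That takes us back to whether the mice are hyperuricaemic when we bleed them. Mice have very active uricase, and oxonate inhibits it competitively and is cleared fairly quickly. As inhibition fades, accumulated urate is converted to allantoin or excreted, so three days of dosing need not build a lasting rise. As a rough estimate, we might expect a peak one to two hours after gavage, with much of it gone by four. This large dose could prolong the effect, but absorption from a suspension is uncertain, and nothing stated establishes the response in these mice. Results with oral oxonate alone differ between laboratories, with some finding a clear rise and others very little.

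Allopurinol would offer false comfort, because it can lower urate even from normal levels. The vehicle-only group would reveal a complete failure of induction, but only after we had spent a screening cohort. A small residual rise is more treacherous, since it could pass as a working model while leaving too little range to rank moderate inhibitors. Repeating hits on the same schedule would carry the same weakness and would never recover the compounds we had missed.

I think a weak or faded rise is a substantial risk, though far from certain, so we should begin with one small pilot before scheduling the thirty compounds. We would run vehicle alone, oxonate, and oxonate plus allopurinol on the intended schedule, measuring urate at roughly one, two and four hours after the final gavage. We would start monthly screening only once a sampling time shows a consistent, well-tolerated rise, roughly twofold, that allopurinol reverses. If four hours delivers that, the protocol can stay as written.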